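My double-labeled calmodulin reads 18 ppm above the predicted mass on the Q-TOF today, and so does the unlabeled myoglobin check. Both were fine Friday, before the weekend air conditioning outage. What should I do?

Recalibrate the Q-TOF once the room temperature is stable. The same 18 ppm error on unlabeled myoglobin points to the instrument, and temperature changes shift both flight tube length and high-voltage electronics. Nothing here suggests a problem with your calmodulin.

- Check that vacuum readings are normal and look in the log for a weekend shutdown. Let the instrument sit with its voltages on for a few hours after the room recovers, or overnight if it restarted.
- Calibrate with fresh sodium iodide or the manufacturer's tune mix, in the same polarity, resolution mode and m/z range as your samples.
- Run myoglobin, and repeat it 30–60 minutes later. If both readings are within your usual tolerance, rerun the calmodulin with lock mass if available, and finish with another myoglobin.

If the error creeps back, the instrument is probably still settling, so wait and recalibrate. If it keeps drifting after a day at steady temperature, or resolution or vacuum is worse than on Friday, call the service engineer.

If you need an answer today, correct the calmodulin mass using a myoglobin run acquired immediately beside it. The offset is only about 0.3 Da, which is too small to matter for a routine identity or incorporation check. Flag any other data collected since the outage for the same correction.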